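Dear colleague,

How can a clumsy mouse cross a narrow beam as quickly as a healthy one? It crawls. A stopwatch records arrival however it was achieved, so the poor coordination stays hidden until someone scores walking and crawling separately.

Yeast offer another example. Mitochondrial division appears to help mother cells keep protein clumps out of their buds. Yet deleting a division gene need not spoil retention, because the mitochondria then fuse into nets that trap the clumps. In both cases, an outcome outlives its normal means of production.

Now to your project.

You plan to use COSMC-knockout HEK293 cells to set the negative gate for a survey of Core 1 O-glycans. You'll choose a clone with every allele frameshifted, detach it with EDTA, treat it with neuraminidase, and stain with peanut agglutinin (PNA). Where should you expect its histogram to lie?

Like the stopwatch, PNA reports an outcome without its history, so any alternative means will pass unrecognised. Folding of the synthase C1GALT1 by COSMC corresponds to walking, or to division. Analogy cannot tell us whether there is a crawl, but there is a known candidate: COSMC2, a presumed pseudogene that appears to be a feeble second chaperone. Unlike the nets, it preserves only a little of the outcome.

So expect a peak far below wild type, but possibly above true background. That excess is probably real Core 1, despite your frameshifts, and gating it out would make weakly positive samples look negative. Set the gate with an identically treated C1GALT1 knockout of the same line. Include no-lectin and sugar-competition tubes, and choose detector settings that resolve the dim end.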